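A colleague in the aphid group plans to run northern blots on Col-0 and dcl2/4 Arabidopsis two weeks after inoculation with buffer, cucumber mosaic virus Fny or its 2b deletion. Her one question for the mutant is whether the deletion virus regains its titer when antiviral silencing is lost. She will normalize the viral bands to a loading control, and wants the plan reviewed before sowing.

Band intensity comes from probe binding to the viral RNA accumulated in the leaf, so it reports just what she wants to know. More would be needed if the mutant were meant to explain poor aphid growth. Both viruses slow aphids there, while only the deletion reproduces normal deterrence, and separating them takes feeding and recovery measurements.

Her mutant is there only to test restoration of titer, an answer that aphid responses cannot change. She should run the blots as planned, with replicate plants and unsaturated exposures.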